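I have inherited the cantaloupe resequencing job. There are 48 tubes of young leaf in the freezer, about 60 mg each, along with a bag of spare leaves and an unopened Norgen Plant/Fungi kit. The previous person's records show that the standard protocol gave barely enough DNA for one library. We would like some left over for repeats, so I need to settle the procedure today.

I should lyse at about 25°C for ten minutes instead of using the 65°C block. My instinct with scarce tissue is to heat it longer, but in this CTAB kit heat can reduce recovery, possibly because dissolved polysaccharides interfere with column binding. For young melon leaves, I can hope for roughly 50 percent more DNA unheated.

I will vortex each fine frozen powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A. During the incubation I will invert it twice and avoid cold surfaces, which can precipitate CTAB. Next come 100 µL Binding Buffer I, mixing, 5 minutes on ice, and the filter column for 2 minutes at 20,000 × g. The remaining steps stay the same.

This advice rests on one laboratory's experience, so I will first run about ten evenly split spare powders at both temperatures and compare fluorometric yield, A260/A230 and gel integrity. I will also make a trial library, since sequencing performance is unverified for melon.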